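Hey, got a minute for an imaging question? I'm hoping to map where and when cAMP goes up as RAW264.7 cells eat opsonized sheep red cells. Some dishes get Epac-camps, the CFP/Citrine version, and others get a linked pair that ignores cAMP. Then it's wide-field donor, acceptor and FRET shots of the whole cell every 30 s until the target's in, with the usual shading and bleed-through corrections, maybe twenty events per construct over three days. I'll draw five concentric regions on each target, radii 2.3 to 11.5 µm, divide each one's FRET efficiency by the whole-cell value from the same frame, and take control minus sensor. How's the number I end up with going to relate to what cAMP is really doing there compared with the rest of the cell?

An Epac-camps molecule drifting near a forming cup binds cAMP, opens and loses FRET efficiency. If it meets more cAMP there than elsewhere, the region's ratio to the whole cell falls. A control molecule in the same place does not respond, so control minus sensor becomes positive.

Both molecules also sit in thin cytoplasm beside a red cell whose haemoglobin absorbs some of the blue excitation light. That could distort apparent efficiency by an amount comparable to a small cAMP signal. However, the control has the same fluorophores and surroundings, so subtraction should remove most of it when events are aligned by stage. Both probes remain cytosolic, so Citrine never encounters the acidifying phagosome lumen.

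The sensor also keeps moving. At roughly 10 square micrometres per second, it can travel several micrometres during a second or so with cAMP bound, and wide-field imaging adds light from above and below. This broadens and weakens a local signal without reversing it. Production sustained over the minutes of engulfment can still register, whereas a submicrometre hotspot or a burst between frames may not. The outermost radius is comparable to the cell's size, so a filled region that large will approach zero by construction.

The number is therefore a reasonable relative index: positive means more cAMP in that region than the cell average at that moment, negative means less, and zero means no resolved difference. With a control ratio near one, 0.03 means that local sensor efficiency is about 3% below the whole-cell value. It does not mean 3% more cAMP, because binding saturates and only part of the FRET signal responds. A local rise should appear as a small positive value in the inner regions that fades outwards. A uniform rise divides out, and would show instead in the unnormalised whole-cell trace.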